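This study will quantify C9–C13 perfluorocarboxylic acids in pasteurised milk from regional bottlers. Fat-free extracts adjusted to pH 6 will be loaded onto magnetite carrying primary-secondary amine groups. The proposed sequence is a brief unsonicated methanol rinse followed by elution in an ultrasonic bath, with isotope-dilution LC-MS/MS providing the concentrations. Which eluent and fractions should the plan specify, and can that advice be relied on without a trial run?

Signals arise only from PFAS in the liquids we keep. We can rely, without a trial, on 30 seconds of sonication in plain acetone releasing quantifiable amounts. Methanol and acetonitrile also release them, so base is unnecessary and washes need checking.

Complete release, and losses to our unsonicated rinse, remain unknown. We will therefore keep every fraction from spiked milk and a blank, add labelled standards only after collection, and compare each with the spike share loaded. After tracing any large missing or unbound amount, we will analyse the acetone, plus the rinse if it holds much.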